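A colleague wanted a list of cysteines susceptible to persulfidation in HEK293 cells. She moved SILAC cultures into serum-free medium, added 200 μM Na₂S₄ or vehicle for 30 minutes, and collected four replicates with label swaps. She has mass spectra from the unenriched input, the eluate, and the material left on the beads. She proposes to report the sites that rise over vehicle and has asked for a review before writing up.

Her plan is sound. A half-hour treatment is a concern when the donor is NaSH or Na₂S. Sulfide cannot directly modify reduced thiols, and such a pulse can leave almost no sites increased even where polysulfide or hours of a slow donor raises most. Findings vary between labs, since sulfide salts can raise total persulfidation in other cells over 1 to 24 hours. That difference is unexplained, so anyone using those salts should pilot them beside polysulfide in their own system.

Her donor is Na₂S₄, which is itself a polysulfide and reacts with thiols directly. She needs no sulfide pilot, and the review can follow the ordinary workflow.

1. Confirm that she quenched with trichloroacetic acid, labeled with iodoacetyl-biotin under denaturing conditions, mixed the SILAC samples, and digested before streptavidin capture.
2. Confirm that she eluted with TCEP and then alkylated with iodoacetamide. TCEP frees disulfide-linked persulfide peptides while ordinary thiol peptides stay bound.
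3. Divide each treated-to-vehicle ratio by the median ratio of non-cysteine peptides in the input. Centering the eluate would erase a broad response.
4. Remove eluted peptides without cysteine, and keep those quantified in at least three of the four replicates.
5. Call increases of at least 1.3-fold with p ≤ 0.05 in a one-sample t-test of log ratios. If only a scattered few pass, treat them as possible noise unless they survive multiple-testing correction.
6. Count bead-retained peptides carrying both labels to check for disulfide-linked false positives, expecting about 1 to 2%.
7. Plot the normalized ratios. Most should move upward, and a flat distribution would call for checking the reagents, enrichment, and normalization.

She can then report her list as planned, noting that it covers one dose and time and favors abundant proteins.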